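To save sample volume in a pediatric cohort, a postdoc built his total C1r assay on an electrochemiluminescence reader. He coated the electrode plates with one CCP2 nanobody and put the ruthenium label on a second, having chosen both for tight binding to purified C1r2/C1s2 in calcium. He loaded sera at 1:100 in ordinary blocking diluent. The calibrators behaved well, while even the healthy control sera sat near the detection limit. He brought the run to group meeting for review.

Most people would first add more detection reagent or load more serum. Neither addresses the likely obstacle. Normal serum at 1:100 still holds hundreds of nanograms of C1r per milliliter, which is ample for this instrument. However, that C1r circulates within C1, where the nanobodies probably cannot reach it. Selecting them individually against tetramer did not show that they could bind together with C1q present. Dilution may leave the problem intact even when an equilibrium model says otherwise.

He should disassemble C1 by chelating the calcium that holds it together. The recipe is 1 mL of 0.5 M EDTA per 100 mL of PBS containing 0.05% Tween-20 and 0.5% BSA, giving 5 mM EDTA with no added calcium. Calibrators and all serum dilutions, starting at 1:100, belong in this buffer. After two hours of capture at 37 °C, he can wash and detect as before.

Experience with this remedy is narrow, and a restored signal does not prove full recovery. He should verify that EDTA lifts serum but not purified C1r, that raising its concentration brings no further gain, and that serial dilutions yield the same corrected concentration.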